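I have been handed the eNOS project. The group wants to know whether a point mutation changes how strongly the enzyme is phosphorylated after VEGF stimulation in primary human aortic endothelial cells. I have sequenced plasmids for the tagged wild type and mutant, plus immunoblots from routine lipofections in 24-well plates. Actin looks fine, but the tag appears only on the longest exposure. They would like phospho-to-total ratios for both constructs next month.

A ratio with a barely visible denominator will be noise, so I must fix expression first. Extra DNA is unreliable, and overnight complexes can kill these cells. The likely obstacle is that plasmid triggers cGAS–STING and TBK1/IKKε, whose interferon response suppresses the transgene. Blocking those kinases with MRT67307 should give me about four- to fivefold more protein, even in full growth medium.

I will use 2.5 µg DNA per million cells, which means 100 ng for 40,000, and add 5 µM inhibitor immediately before the complexes. At four hours I will rinse and refeed with medium that again contains 5 µM. I must remember that second dose, since the first four hours alone are ineffective. At 24 hours I will wash the drug out, then stimulate and lyse at 48.

My empty-vector wells need identical DNA and drug exposure, and an inhibitor-free transfection will show me the gain. Recovery after washout has only been inferred, so I will confirm a normal wild-type VEGF response before interpreting the mutant.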